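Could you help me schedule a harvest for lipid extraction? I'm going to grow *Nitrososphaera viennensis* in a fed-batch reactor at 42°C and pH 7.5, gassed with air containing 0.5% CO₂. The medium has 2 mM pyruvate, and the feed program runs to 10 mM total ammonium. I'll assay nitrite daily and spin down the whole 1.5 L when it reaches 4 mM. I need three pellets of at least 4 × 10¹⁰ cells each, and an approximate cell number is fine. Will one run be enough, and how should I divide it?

Your harvest point of 4 mM nitrite is what decides this. Fed-batch *N. viennensis* given 10 mM ammonium and only 2 mM pyruvate stops gaining cells from about 6 mM nitrite, while ammonia oxidation continues. Nitrite then overstates the harvest. You will collect your cells well before that, while nitrite is still a good guide, so use the ordinary conversion.

1. Run the reactor with the medium, gas and feed program you describe. Take a nitrite reading just after inoculation, so that you can subtract whatever came in with the inoculum.

2. Assay nitrite daily, diluting the samples into the range of your standards. Use the rise between readings to work out when the culture will reach 4 mM, and book the centrifuge for that day.

3. Convert the nitrite produced into cell density at about 3.4 × 10⁷ cells/mL per mM. With little carried over from the inoculum, 4 mM corresponds to about 1.4 × 10⁸ cells/mL.

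4. Multiply by the volume. Your 1,500 mL will hold about 2 × 10¹¹ cells, against the 1.2 × 10¹¹ that you need for three pellets.

5. At 4 mM, stop the feed, mix the culture well and divide it into three portions of 500 mL. Each will contain close to 7 × 10¹⁰ cells, so you will meet your target if you recover about 60% of them.

6. Centrifuge the portions by your usual procedure, remove the supernatant carefully and freeze the pellets. Label each one with its culture volume, the final nitrite reading and the cell number estimated from them.

One run is enough. Harvest at 4 mM as planned, and take the three pellets on to lipid extraction.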